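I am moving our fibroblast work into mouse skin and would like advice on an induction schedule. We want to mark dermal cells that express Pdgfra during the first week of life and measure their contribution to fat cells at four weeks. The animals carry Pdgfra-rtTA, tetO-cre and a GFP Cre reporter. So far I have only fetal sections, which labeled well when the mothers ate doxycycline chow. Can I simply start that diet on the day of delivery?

I would add a direct dose for each newborn. Pups do not eat pellets, and the amount of drug passed on through nursing is probably low. Any precursor that escapes recombination will produce GFP-negative fat cells, making the lineage's contribution look too small.

1. Use drug-free food throughout pregnancy.
2. On the day of birth, inject each pup intraperitoneally with doxycycline at 100 mg/kg. This is 10 µL per gram of a 10 mg/mL solution in sterile saline, given through a needle no thicker than 30 gauge.
3. Provide the mother with 625 mg/kg doxycycline chow from that day to P7, then withdraw it. Labeling will span the week and taper as the drug clears.

This schedule comes from lung work, where the evidence for its advantage is only qualitative, and maternal dosing might suffice in skin. Before committing your cohort, compare injection plus chow with chow alone, and include undosed mice of the same genotype. At P7, score the percentage of PDGFRα-positive dermal cells that express GFP, and choose your route from that coverage.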